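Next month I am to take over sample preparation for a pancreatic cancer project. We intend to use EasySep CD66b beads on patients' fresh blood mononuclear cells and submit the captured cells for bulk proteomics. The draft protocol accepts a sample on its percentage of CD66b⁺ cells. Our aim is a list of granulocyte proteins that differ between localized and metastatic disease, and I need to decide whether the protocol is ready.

In adults with surgical sepsis, the same selection from fresh mononuclear cells brings CD66b-low CD14⁺ monocytic cells along with the granulocytes. The product's makeup in cancer isn't established, but if it is similar, our list could include monocyte proteins.

I'll examine a few products from each disease group, using Fc block and stains for viability, CD66b, CD14 and CD15. My live singlet gate must include monocytes, and my CD14⁺ count must include cells below the CD66b cutoff. If their contribution is negligible, we proceed with CD14 in routine checks. Otherwise, I'll try removing CD14⁺ cells before selection.

Our technician asks, "Can we count on that depletion, and what if it doesn't work?"

We can't count on it until we have tested it, because it is a proposed fix that may lose or activate granulocytes. I'll measure composition, recovery and activation afterward. If it fails, I'll try sorting CD66b-high CD14⁻ cells and repeat those measurements. If both fail, we will report both cell shares and publish the proteome as that of the mixed CD66b⁺ fraction.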